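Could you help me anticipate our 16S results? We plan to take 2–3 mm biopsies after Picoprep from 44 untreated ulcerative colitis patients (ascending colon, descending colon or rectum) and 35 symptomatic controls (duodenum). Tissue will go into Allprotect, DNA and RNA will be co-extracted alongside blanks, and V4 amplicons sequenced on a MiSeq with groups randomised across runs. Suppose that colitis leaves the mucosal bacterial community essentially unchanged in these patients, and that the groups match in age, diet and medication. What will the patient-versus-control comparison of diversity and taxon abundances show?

Let's write down what separates our groups. Every patient sample is from the large bowel and every control is from the duodenum, so diagnosis and site are completely confounded. For that to be harmless, the two habitats would need nearly identical communities. Yet the duodenum has acid, bile, more oxygen and rapid transit, while the colon supports dense anaerobic growth. That difference usually exceeds the effect of colitis itself.

We might hope that shared processing cancels contamination, but duodenal biopsies carry far fewer bacteria, so reagent and host-derived reads will take a larger share there. Blanks help identify contaminants, but neither they nor randomised runs remove the anatomical difference.

So even with no disease effect, we should see clear separation in beta diversity and many differentially abundant taxa. Patients will appear enriched in Bacteroides, Faecalibacterium, Lachnospiraceae and other colonic anaerobes, and depleted in Streptococcus, Veillonella, Neisseria and Haemophilus. Their alpha diversity will probably be higher, although that direction is less certain. We would be measuring colon versus duodenum, and statistical adjustment cannot fix it because the groups share no site. To test colitis, we need control biopsies from matching colonic and rectal segments after the same bowel preparation.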